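**Separating free cytosolic protein from membrane carryover**

In digitonin-permeabilized mammalian cells, the 16,000×g supernatant can contain small membranes and their cargo even when the ER markers PDI and BiP appear only in the pellet. Scoring this supernatant as cytosol can make protein that never crossed a membrane look retrotranslocated.

Small membranes sediment poorly at this speed and can keep cargo enclosed. They may be transport vesicles or organelle fragments made during handling, and a faster spin removes either.

A marker cannot report on membranes that lack it. The uncleared signal is therefore an upper bound on the free protein extracted, though not on the whole cytosolic pool, since extraction may be incomplete.

**Procedure**

1. Permeabilize the cells. A workable recipe is 2×10^6 cells in 100 µl of buffer with 0.01% digitonin for 10 minutes on ice.
2. Spin at 16,000×g for 10 minutes at 4°C. Save the pellet and a supernatant aliquot.
3. Spin the remaining supernatant at 100,000×g for 30 minutes at 4°C, keeping both fractions. This clears detectable carryover and leaves free protein in solution, at the cost of half an hour in an ultracentrifuge.
4. Blot equal cell equivalents for substrate, PDI, BiP, Hsp90 and the membrane protein ERGIC-53, which can reveal carryover that PDI and BiP miss. The final supernatant should retain Hsp90 and lack the other three markers.

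Clean markers alone do not prove that a substrate is free, and pelleted substrate could be surface-bound or in large complexes. If your conclusion depends on enclosure, a workable test is 0.3 mg/ml trypsin for one hour at 4°C, stopped with 4 mM TLCK. Include purified protein and detergent controls. Enclosed substrate survives unless detergent is present.

**Where it applies**

This carryover occurs with endocytosed cholera toxin in HEK 293T cells, including in release reactions using their membranes. The error ranges from an apparently minor share to the entire signal, depending on the form of toxin scored. Its size shouldn't be assumed for other permeabilization conditions or for cargo that travels less in vesicles.

By default, include the second spin at least once for each new substrate, cell line or treatment that alters trafficking. Without an ultracentrifuge, try the trypsin test on the first supernatant.

**When one spin is enough**

One spin suffices when you are collecting a known soluble protein and carryover cannot affect the readout, or when a sensitive blot finds no substrate in the supernatant. PDI and BiP remain appropriate checks for ER rupture.

If your substrate stays soluble while ERGIC-53 clears, use one spin for that substrate and condition. If an appreciable share pellets, keep the second spin and score only the cleared supernatant.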